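If you grew Pichia yeast with a methanol-controlled gene, you would expect the methanol-free plate to be your blank. But stain for a strongly secreted product, and that plate can be as dark as any. The gene probably idles, its product piles up, and the stain reaches its ceiling.

Now think of a physiologist who blocks calcium channels with a defective subunit. The entry assay goes flat, but the cells keep spiking, probably on calcium that seeps in unseen. Delete all three channel types and the spiking soon stops. In each laboratory, turning something down gives a different answer from taking it away.

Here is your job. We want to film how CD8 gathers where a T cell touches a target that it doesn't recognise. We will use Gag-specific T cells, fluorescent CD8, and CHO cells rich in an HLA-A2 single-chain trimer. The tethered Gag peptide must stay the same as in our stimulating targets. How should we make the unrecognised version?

Notice that you must leave a molecule in place and call one of its activities zero. Given enough copies, or a keen enough detector, a remnant can pass for the real thing. Your crowded membrane is the pile of yeast product, and your T cell is the spiking cell, content with a trickle. You might film weak antigen recognition and report it as the behaviour of CD8 alone.

No analogy will hand you the right residue, so I'll tell you. Make V152E, counting from the start of the mature heavy chain. The popular choice, K66A, can leave T cells responding, and can cut surface expression even with the peptide tied on. V152E gives good display and retains CD8 function, although its silence is established for only two specificities. Before filming, sort clones to match wild-type levels and coculture for three hours. Go to the microscope only if CD107a, IFN-γ and TNF are all as low as with untransfected cells.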